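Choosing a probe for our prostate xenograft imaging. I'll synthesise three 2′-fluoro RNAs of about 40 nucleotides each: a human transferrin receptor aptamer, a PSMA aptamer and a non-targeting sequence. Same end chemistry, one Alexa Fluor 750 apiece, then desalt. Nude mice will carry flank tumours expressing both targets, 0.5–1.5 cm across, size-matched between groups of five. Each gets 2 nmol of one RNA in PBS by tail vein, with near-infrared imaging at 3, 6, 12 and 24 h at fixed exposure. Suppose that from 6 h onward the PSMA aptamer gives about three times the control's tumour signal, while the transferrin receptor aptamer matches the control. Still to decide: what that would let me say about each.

I could say that the PSMA aptamer accumulates in these tumours in a sequence-dependent way and is the probe to take forward, imaging from 6 h onward. The transferrin receptor aptamer would show no detectable targeting at this dose in this model, although it might still bind its receptor in culture.

The control measures passive accumulation of dye-labelled RNA, and dose, exposure and tumour size are matched. Could the PSMA aptamer simply be circulating longer? A sustained threefold difference would need substantially slower clearance, but all three RNAs are roughly 13–14 kDa, with the same backbone chemistry, ends and dye, and none carries PEG or a lipid anchor. All should be filtered rapidly by the kidneys, with blood half-lives of roughly minutes to tens of minutes. By 6 h little should remain in circulation, so an excess lasting to 24 h is much better explained by retention in the tumour.

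I'll choose the PSMA aptamer and report each probe's tumour signal relative to control at every time point, with the spread across five mice.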